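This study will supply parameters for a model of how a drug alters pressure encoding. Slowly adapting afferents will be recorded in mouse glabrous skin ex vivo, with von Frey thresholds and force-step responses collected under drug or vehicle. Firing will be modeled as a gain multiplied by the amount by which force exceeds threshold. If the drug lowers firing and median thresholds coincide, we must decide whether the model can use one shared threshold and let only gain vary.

Filament medians will not be used to justify a shared threshold. They can remain identical when a treatment reduces firing in this preparation, and their discrete values allow ties despite real differences. Wrongly fixing threshold would push any shift into the gain estimate.

Threshold will instead be the force at the first spike during a feedback-controlled ramp from 0 to 100 mN over 10 seconds, delivered through a flat, circular 0.8 mm tip. Such ramps detect increases in these afferents. Support for preferring them is indirect, resting on force resolution without a paired comparison against filaments.

Before unblinding, we will set a margin equal to the smallest threshold shift that would materially alter the model's predictions. We will estimate the drug-minus-vehicle difference and its confidence interval separately for C, Aδ and Aβ fibers. Gain will be fitted from the separate force steps.

The model will retain separate drug and vehicle thresholds by default. A class will receive a shared threshold only when its whole interval falls within the margin on either side of zero.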